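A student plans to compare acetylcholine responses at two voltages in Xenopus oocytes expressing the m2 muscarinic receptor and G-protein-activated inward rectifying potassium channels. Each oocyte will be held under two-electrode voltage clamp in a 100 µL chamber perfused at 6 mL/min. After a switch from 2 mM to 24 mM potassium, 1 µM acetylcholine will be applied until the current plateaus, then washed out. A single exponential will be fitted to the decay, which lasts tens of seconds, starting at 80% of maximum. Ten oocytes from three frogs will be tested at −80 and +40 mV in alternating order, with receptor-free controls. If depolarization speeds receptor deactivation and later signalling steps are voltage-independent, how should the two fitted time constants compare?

The detail to check in any washout experiment is how quickly the agonist leaves, because lingering acetylcholine could rebind and make the decay report solution exchange. Here, 6 mL/min is 100 µL per second, so one chamber volume is replaced every second. Assuming reasonable mixing, 1 µM acetylcholine falls to roughly 50 nM in three seconds and below 10 nM in five. The unstirred layer around the oocyte adds some delay, probably a few seconds at most at this flow.

That is short compared with a decay lasting tens of seconds, and starting the fit at 80% of maximum excludes much of the period when agonist is still clearing. Perfusion is also the same at both voltages in each oocyte. Exchange would have to be many times slower to dominate the decay and hide the difference.

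The fitted decay therefore reflects receptor deactivation followed by G-protein shutoff and channel closure. Since those later steps are voltage-independent, faster receptor deactivation will shorten it, although the shared steps can make the ratio of time constants smaller than the change at the receptor itself. In 24 mM potassium, the current will be inward at −80 mV and smaller and outward at +40 mV, but direction and amplitude do not set the time constant.

**The time constant should be shorter at +40 mV than at −80 mV.**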